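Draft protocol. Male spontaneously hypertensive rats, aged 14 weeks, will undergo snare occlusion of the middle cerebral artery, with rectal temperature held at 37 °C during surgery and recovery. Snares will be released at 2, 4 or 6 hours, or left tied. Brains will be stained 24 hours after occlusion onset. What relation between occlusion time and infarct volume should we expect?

Comments. Accidental cooling, which shrinks infarcts, is the usual concern, but temperature is controlled here.

The harder issue is that the series varies when an injury is reversed, which invites drawing a curve that levels off at "never". A flat stretch in such a curve means only that reversal has stopped helping. Harm from the reversal itself can start later, unannounced.

Your 2- and 4-hour groups should form that flat stretch, close to the permanent value. Extending it would underestimate the 6-hour infarcts, and you might discard them as bad surgery.

Late release can exceed permanent occlusion: allow for about 1.5 times its volume at 6 hours. Leakage from damaged vessels is a possible, unproven cause, and laboratories disagree on the effect, so test it as follows.

1. Pilot the 6-hour and permanent groups together, with shams, matching anesthesia and feeding.
2. Confirm reflow visually at each release.
3. Sum (contralateral area − surviving ipsilateral area) × slice thickness, without expecting this correction to erase an overshoot.
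4. If late infarcts are larger, check for increased swelling and undamaged shams before blaming technique.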